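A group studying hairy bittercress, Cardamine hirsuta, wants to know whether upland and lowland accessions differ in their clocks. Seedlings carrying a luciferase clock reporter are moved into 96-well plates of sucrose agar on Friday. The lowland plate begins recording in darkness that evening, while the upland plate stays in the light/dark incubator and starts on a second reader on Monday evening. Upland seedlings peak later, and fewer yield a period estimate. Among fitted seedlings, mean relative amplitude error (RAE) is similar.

**Question 1. Can the group conclude that the upland clock is set later?**

No. Upland seedlings also had three more light/dark cycles in the wells and were older at recording. In Arabidopsis, such cycles can progressively damp subsequent rhythms in darkness, increase failed fits and shift phase later by around an hour each. A weekend could therefore imitate a difference between accessions. That knowledge comes from one laboratory, confinement has not been clearly separated from age, and bittercress may behave differently. The group must check it directly.

**Question 2. How should the experiment be repeated?**

Above all, both accessions should spend the same, minimal time in the wells. The group should complete entrainment on growth plates, transfer seedlings of equal age near the end of the light period, and start recording at that dusk. Both accessions should share each plate. A Monday run needs its own sowing and a Monday transfer.

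To learn whether bittercress is sensitive, they should also give one accession zero, one, two or three cycles in the wells, with all seedlings equally old when recording begins. Peaks that slip later, or traces that flatten as the stay lengthens, would show that handling could have contributed to the original difference.

**Question 3. Does the similar mean RAE show that the rhythms are equally strong, and how should they be scored?**

It does not, because the weakest seedlings never entered that mean. The group should fit all traces by FFT nonlinear least squares over one window covering at least three cycles. The second circadian peak gives phase, and the standard deviation of period gives precision. They should then state the percentage unfitted and count each such seedling as having an RAE of 1:

Inclusive mean RAE = (sum of fitted RAEs + number unfitted) / total seedlings.

Higher values indicate weaker rhythms. When fitted means are equal, the accession with more failures has the weaker rhythms overall.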